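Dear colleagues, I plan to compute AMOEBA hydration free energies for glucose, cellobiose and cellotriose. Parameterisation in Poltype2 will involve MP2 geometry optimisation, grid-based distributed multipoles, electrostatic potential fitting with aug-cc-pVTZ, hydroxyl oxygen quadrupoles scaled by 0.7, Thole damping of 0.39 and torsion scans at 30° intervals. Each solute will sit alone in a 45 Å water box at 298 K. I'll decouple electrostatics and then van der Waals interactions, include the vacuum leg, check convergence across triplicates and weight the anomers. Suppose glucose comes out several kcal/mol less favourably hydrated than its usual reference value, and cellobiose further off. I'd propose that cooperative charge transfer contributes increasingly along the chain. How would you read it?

A shortfall that grows with chain length is what any repeated local error would produce. Glucose, cellobiose and cellotriose have five, eight and eleven hydroxyls, so an illustrative error of 0.7 kcal/mol per hydroxyl gives roughly 3.5, 5.6 and 7.7 kcal/mol without cooperativity. AMOEBA does lack explicit charge transfer, but its fitted terms absorb some of that energy, so the residual cannot identify the missing physics.

Several possible sources look too small. A 45 Å box is ample for these neutral solutes, the decoupling order and vacuum leg are appropriate, and 0.39 is the standard Thole value. You have covered the anomers, and imperfect rotamer sampling seems unlikely to cost glucose several kcal/mol.

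The quadrupole scaling is harder to dismiss. Reducing hydroxyl quadrupoles is an empirical adjustment rooted in water and small alcohols, and it need not transfer to closely packed sugar hydroxyls. It changes the strength and directionality of hydrogen bonds, both to water and within the isolated solute. Because it is applied at every hydroxyl, any bias would accumulate in just the way you describe.

The reference is also uncertain. Glucose is practically involatile at 298 K, so its hydration free energy rests on extrapolated vapour pressures and thermodynamic cycles, or on estimation schemes. An error of a few kcal/mol is plausible. A cellobiose value is still more likely to be estimated, and group additivity would build in its own growing error.

I would read the result as a size-dependent disagreement with uncertain references, and I am quite confident that attributing it to cooperative charge transfer would risk misleading readers. First, trace both reference values to their origins and attach realistic uncertainties. Second, rerun glucose and cellobiose with unscaled quadrupoles, refitting the affected torsions. If the gap moves by a similar amount per hydroxyl, and by enough to matter, ordinary parameter error is a sufficient explanation.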